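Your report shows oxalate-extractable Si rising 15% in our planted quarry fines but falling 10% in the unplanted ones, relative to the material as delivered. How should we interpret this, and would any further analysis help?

The likeliest explanation is that both treatments lost reactive Si from the original fines, probably from freshly crushed surfaces, while the planted one also gained enough poorly crystalline weathering products to outweigh that loss. Oxalate dissolves both kinds of material, so these are net changes, and products may have formed in the unplanted pots too. Judge the plant effect against unplanted pots watered for the same time. The gap, 25% of the starting value, is a relative effect rather than the amount formed. Roots may have increased weathering, but plants also reduce drainage, which can retain more Si without any extra dissolution.

First check that the differences exceed the scatter between replicate pots, since shifts of 10 to 15% can arise from subsampling fines. If you have no replicates, treat them as provisional, and we can repeat all three materials in triplicate in one batch.

The most useful next step is to examine Al and Fe in the same extracts. Al rising with Si, at a molar ratio of roughly one to two Al per Si, would suggest allophane-like material, while Fe rising would suggest Si held on ferrihydrite, provided the ratios differ from those of the rock's own minerals and glass. A 0.01 M calcium chloride extraction would show whether readily soluble Si has accumulated. Plant silica dissolves poorly in oxalate, so it is an unlikely cause.

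To assess whether plants increased weathering, add up Si in the drainage and harvested biomass, less inputs, as a minimum release for each treatment. Keep the oxalate changes separate, since adding a negative change would cancel real dissolution. SEM could reveal etching or coatings even if drainage wasn't collected, though only qualitatively. About 10 g of each material, air-dried and unground, would cover the follow-up.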